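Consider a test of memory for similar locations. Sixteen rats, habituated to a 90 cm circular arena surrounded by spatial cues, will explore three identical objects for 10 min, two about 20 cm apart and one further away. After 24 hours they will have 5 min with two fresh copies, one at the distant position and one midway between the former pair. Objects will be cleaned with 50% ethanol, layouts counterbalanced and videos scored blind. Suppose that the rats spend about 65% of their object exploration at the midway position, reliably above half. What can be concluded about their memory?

I picture the session as the rat meets it. It enters a familiar arena, so it is calm enough to explore, and spends ten minutes visiting three objects among stable landmarks. It then has a day in its cage, far too long for working memory to bridge. On returning, it finds two identical fresh objects, one where an object stood before and one about 10 cm from either former member of the pair. Five minutes is short enough for novelty still to guide its interest.

Could it choose without remembering anything? Scent or a favoured part of the arena would have to produce nearly two-to-one exploration. With fresh, cleaned copies and counterbalanced layouts, I see no likely source of such a consistent bias.

I also wonder whether going from three objects to two draws the rat to the one replacing the pair. A general sense that something is missing would raise exploration of both objects. To favour one, the rat must remember where the pair stood and that the present arrangement there is different, which is itself spatial memory. Had it blurred the pair into a single object at one place, the midway copy would match that memory well and I would expect about 50%. Noticing two becoming one could contribute, so I would not claim 10 cm precision, but it offers no way to get the preference without remembering the layout.

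I conclude that the rats, as a group, retained the spatial arrangement for 24 hours, in enough detail to treat the midway object as new relative to the two closely spaced originals. The 65% preference, a discrimination index of 0.30, supports the usual reading that they remembered and discriminated similar locations. It does not by itself identify a neural mechanism such as dentate pattern separation.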